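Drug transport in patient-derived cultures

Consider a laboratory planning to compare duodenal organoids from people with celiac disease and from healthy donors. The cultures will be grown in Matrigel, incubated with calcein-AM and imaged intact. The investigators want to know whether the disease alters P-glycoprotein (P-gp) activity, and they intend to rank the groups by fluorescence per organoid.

Fluorescence alone cannot supply that ranking. It depends on loading and esterase hydrolysis as well as efflux, and apical-in organoids pump into their own enclosed lumen. In mice, colonization with human gut microbes yields brighter colon organoids even though the colon tissue has more P-gp. Whether human duodenum shows this mismatch is not established, so the comparison should not be assumed safe. Image both groups identically with and without a saturating dose of a selective P-gp inhibitor; a remaining gap means other factors contribute. From intact-organoid images alone, report fluorescence and leave relative pump activity unassigned.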